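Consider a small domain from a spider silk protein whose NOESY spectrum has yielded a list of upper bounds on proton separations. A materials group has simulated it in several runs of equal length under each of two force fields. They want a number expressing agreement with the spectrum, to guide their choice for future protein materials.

Averaging each run's violations would exaggerate the disagreement. Every molecule contributes to a cross-peak, with a weight that falls steeply with distance, so the quantity to average is r^−p. Here p is 3 for windows up to about the tumbling time and 6 for much longer windows.

Run i thus has effective distance rᵢ = ⟨r^−p⟩^(−1/p). Equal-length runs contribute equally, giving R = [mean(rᵢ^−p)]^(−1/p). The bound constrains R, so the score is Σmax(0, R − bound)/N for all N restraints.

Suppose two runs give 3 and 6 Å against a 4 Å bound. Their separate violations average 1 Å, yet with p = 6, R is about 3.4 Å and violates nothing.

This reasoning assumes correctly identified protons. One misassigned resonance can corrupt many bounds, so inspect residues where large violations cluster.

Finally, the variance of a force-field difference averaged over P proteins with n runs is roughly σ²(between)/P + σ²(within)/(Pn). Replication shrinks only the second term. Ranking therefore requires dozens of proteins, modeled as random effects with force field fixed, and several metrics, since improving one can worsen another.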